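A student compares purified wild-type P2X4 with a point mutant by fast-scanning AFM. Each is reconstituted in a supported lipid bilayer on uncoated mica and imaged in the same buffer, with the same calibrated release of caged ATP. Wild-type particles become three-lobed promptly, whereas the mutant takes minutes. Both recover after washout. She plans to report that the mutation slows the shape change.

Tight adsorption to polylysine can make a healthy receptor look slow, so response times depend on mounting.

**When should slowness prompt a change of surface?** It should when receptors must respond while stuck to a strongly binding coating.

**Does that apply here?** No. These receptors sit in a bilayer with no polylysine, and the wild type responds promptly on that same support.

**How should she proceed?** She should keep her setup, plot the lobed fraction against time for independent preparations, and report that the mutant changes shape more slowly under these conditions.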